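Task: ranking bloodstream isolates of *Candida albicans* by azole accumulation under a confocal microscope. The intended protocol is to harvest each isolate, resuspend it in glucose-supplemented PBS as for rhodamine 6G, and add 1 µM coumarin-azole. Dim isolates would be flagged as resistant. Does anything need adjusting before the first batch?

Fault to expect: Even susceptible isolates will stay dark in that buffer and look resistant.

Cause: PBS does not support clear labeling at this dose, with or without glucose, presumably because cells must be growing to accumulate the probe.

Fix: Add 1 µM probe directly to cultures growing in YPAD, load each for two hours, and then wash and mount in PBS. Susceptible cells label, while high-efflux cells remain dark. Judge resistance by minimum inhibitory concentrations, which brightness does not track. Score dim isolates only in batches where a susceptible *C. albicans* control is labeled.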